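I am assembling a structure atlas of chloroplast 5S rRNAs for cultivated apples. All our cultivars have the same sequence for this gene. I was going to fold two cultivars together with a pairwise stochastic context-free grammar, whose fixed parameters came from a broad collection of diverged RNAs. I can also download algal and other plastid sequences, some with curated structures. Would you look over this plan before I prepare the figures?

Change the partner. Look among those downloads for a homolog sharing roughly 55–80% of its bases with apple, and fold the two together. If none is suitable, run apple through the corresponding single-sequence grammar.

A second cultivar can actually make the figure worse. Your model has probably learned that bases which stay unchanged are more often paired. Nothing changes between your cultivars, so it may draw pairs across real loops. Relative to folding alone, you could get something like a sixth more pairs with no net increase in correct ones.

That estimate rests on little evidence, and you can test it with the curated plastid structures. Using grammars trained on the same data, predict each target by itself, with a duplicate and with a diverged relative. Score the target alone, dividing its correct pairs first by the reference total for sensitivity and then by the predicted total for positive predictive value. The warning sign is a duplicate run that matches the solo run on the first measure but falls clearly behind on the second.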